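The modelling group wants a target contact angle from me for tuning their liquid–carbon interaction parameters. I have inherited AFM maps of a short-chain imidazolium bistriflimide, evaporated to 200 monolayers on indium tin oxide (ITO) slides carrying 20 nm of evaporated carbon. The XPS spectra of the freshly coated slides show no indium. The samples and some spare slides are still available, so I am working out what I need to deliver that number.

I must first find out whether the carbon is still there after dosing. Ionic liquids can lift or displace a coating this thin, and at 200 monolayers I should expect openings. The spectra only describe the slides before the liquid arrived. I'll examine gaps and pinholes by SEM at 20,000–100,000×, looking for ITO grains, retracted carbon and tiny droplets among large ones.

Wherever I see those, I'll look for AFM steps of about 20 nm. Indium returning in XPS would back me up, although liquid could hide it, so a blank result won't clear a slide.

If I simply averaged the existing angles, the modellers might tune carbon to behave partly like ITO. That would probably understate its wettability. Nobody has measured this bias, and more replicates would only repeat it.

To find a usable dose, I'll run 25, 50, 100, 150 and 200 monolayers on the spares. One monolayer is h = [M/(N_A ρ)]^(1/3), about 0.7–0.8 nm, using molar mass M, Avogadro's constant N_A and density ρ. Separate bare ITO slides will go alongside, and I'll save both surfaces undosed. Bare patches beside the carbon won't do as controls, since droplets there can be enlarged.

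After inspecting each dose, I'll discard damaged areas and coating edges, where liquid can creep underneath. I'll compare the surfaces at one dose below the onset of damage, perhaps 50–100 monolayers. The evidence for these limits is mostly qualitative SEM, so my own images must decide.

I also need to compare roughness, which coating can increase, and read the whole series. If a continuous film precedes the droplets, they may rest on a wetting layer, and the modellers shouldn't take them as proof of weak attraction.

If I have only damaged samples, I'll label the values as apparent angles on an altered surface. The target angle and any adhesion estimate will wait for lower doses.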